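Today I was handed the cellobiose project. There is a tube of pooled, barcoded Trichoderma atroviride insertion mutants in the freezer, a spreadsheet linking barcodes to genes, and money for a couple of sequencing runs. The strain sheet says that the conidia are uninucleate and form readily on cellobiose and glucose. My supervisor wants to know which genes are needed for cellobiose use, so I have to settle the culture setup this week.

My instinct is to use shake flasks, but mycelium could leave my replicates barely correlated, around 0.1, perhaps because lucky germlings dominate. Going from spores to spores on agar should put me nearer 0.6.

I'll save reference conidia, inoculate 1% cellobiose and 1% glucose plates, and collect and mix each replicate's new conidia after about 84 hours at 28 °C. Poor sporulators will drop on both sugars, so hits must be depleted against both glucose and the reference. The evidence is slim, so I'll first check replicate agreement and known pathway mutants in a pilot.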